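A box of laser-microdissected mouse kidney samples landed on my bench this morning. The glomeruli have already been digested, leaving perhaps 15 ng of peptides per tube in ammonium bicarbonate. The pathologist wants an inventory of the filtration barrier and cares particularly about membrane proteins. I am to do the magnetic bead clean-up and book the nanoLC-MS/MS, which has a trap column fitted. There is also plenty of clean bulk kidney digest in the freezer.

A peptide list records only what survives every tube, tip and bead on the way to the spectrometer. At nanogram levels, adsorption probably claims a noticeable share, and the hydrophobic peptides I want are vulnerable. Plain SP2 would leave some behind.

My first instinct is SDS, since the beads can clear 5% from a 250 ng digest. But that allowance collapses as input drops. Near 10 ng, about 0.1% is acceptable, while 1% smears peaks and removes close to three quarters of identifications.

The better choice is a mixture of polyethylene glycols at 0.01–0.1%, added before binding. With the trap in place, I could finish with more identifications than if I had never cleaned the sample.

1. I'll prepare 2% PEG in water, divided equally among 200, 400, 600, 3000, 4000 and 8000.
2. I'll put 0.75 µL into 14.25 µL of digest, making 0.1%.
3. I'll follow with 6 µL of washed carboxylate beads, a 1:1 hydrophilic and hydrophobic slurry at 50 µg/µL.
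4. I'll mix in 399 µL of acetonitrile, allow 5 minutes, collect magnetically for 2 minutes and draw off the solvent.
5. I'll resuspend the pellet in 500 µL of acetonitrile, remove it and repeat.
6. I'll pool two 54 µL elutions in 2% acetonitrile and clarify them at 20,000 × g for 10 minutes.
7. I'll concentrate the supernatant and acidify it for injection with 0.001% PEG 20,000 included.

Kidney lies outside the small, plant-based evidence for this, so the freezer digest goes first. Diluted to 15 ng, it will supply triplicates at 0, 0.01 and 0.1% PEG and an unprocessed reference. I'll inspect peak width and log2 intensity ratio by retention time, especially late in the gradient. The glomeruli will get whichever dose is lowest while still giving the full improvement.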